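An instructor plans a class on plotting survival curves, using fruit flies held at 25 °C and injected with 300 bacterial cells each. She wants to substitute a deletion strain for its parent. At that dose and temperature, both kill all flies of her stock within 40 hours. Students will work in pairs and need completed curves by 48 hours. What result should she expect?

Two strains are being treated as equivalent on a test driven to its maximum. Such a test can conceal a substantial weakness, because what remains is still sufficient. Indeed, a mutant can match a highly lethal parent at a few dozen cells, probably by overwhelming the fly anyway, and yet kill later and less often at ten.

That concealment causes an error only when someone infers that the gene is dispensable, or predicts behavior at a lower dose. The instructor does neither. She needs flies to die on time under the very conditions in which the strain is known to kill them, and a hidden defect cannot alter that.

She should expect complete mortality before the deadline. She can make the substitution, inject the usual 300 cells and keep her timetable.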